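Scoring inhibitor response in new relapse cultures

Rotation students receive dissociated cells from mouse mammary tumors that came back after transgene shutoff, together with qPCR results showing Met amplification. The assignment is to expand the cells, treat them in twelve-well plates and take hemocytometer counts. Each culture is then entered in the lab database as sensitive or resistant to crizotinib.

Most people reach for serum, EGF and insulin, yet amplified cells may also need Met's ligand, HGF.

1. Include 250 ng/mL HGF from the initial plating, because dependent cells otherwise stall.

2. Keep one dish without it to check the need, since evidence is slim and other labs' experience is mixed.

3. Run vehicle against 500 nM crizotinib for three days in both media, because ligand starvation can mask sensitivity.

4. Compare doublings, log2(final count/starting count), within each medium. Never enter "resistant" unless the matching control grew.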